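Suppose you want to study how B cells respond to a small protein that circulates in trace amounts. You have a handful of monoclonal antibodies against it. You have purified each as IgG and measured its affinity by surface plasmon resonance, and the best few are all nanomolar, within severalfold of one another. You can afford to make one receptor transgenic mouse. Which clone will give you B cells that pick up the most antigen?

You can't tell yet. Soluble affinities can put receptors in the wrong order, even with monomeric antigen and equal receptor numbers. The evidence is narrow and the cause unknown, so test your own clones. Express each as membrane immunoglobulin in B cells, and gate on matched surface levels. Titrate antigen, wash identically, and divide each background-subtracted signal by its value at saturation. Then chase labeled antigen with excess unlabeled antigen to measure its half-life. Choose on occupancy near the physiological concentration, supported by retention. If the chip disagrees, believe the cells.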